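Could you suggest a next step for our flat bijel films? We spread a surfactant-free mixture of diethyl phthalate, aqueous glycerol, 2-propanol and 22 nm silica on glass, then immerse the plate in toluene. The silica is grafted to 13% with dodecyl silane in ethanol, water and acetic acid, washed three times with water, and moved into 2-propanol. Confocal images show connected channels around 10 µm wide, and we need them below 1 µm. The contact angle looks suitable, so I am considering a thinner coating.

Change the particles' last aqueous pH first. Three washes leave them near pH 3, and their low ionization carries into the alcohol.

After washing, add 0.1 M NaOH until the aqueous dispersion measures pH 7–8, aiming for 8 at your coverage. Avoid overshooting, because silica dissolves above pH 10. Centrifuge and redisperse in 2-propanol twice, then coat as before.

Expect roughly tenfold finer channels, and check through the film's full depth. Contact angles barely register this change, and the argument that weakly charged particles adsorb faster and jam finer domains points the wrong way.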